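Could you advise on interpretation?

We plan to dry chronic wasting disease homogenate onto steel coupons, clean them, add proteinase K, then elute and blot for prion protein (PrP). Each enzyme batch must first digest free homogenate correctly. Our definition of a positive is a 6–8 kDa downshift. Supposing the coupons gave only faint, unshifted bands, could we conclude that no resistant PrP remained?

Dead enzyme is the usual worry, but your batch test covers that. I would question the all-or-nothing definition, since demanding one trait of every positive eliminates real exceptions. Maize geneticists who require a fertility mutation in every fertile descendant can reject the right gene, because some plants owe their fertility to new mutations.

Your exception could be surface-bound PrP, and dismissing it would flatter the cleaner. A mouse-adapted strain on steel beads can resist digestion without shifting, and deer prions might too.

So you couldn't conclude that. Prepare matched uninfected coupons, confirm strong signal without enzyme, and check that digestion erases it. If it doesn't, titrate the enzyme until it does. Bands persisting only on infected coupons then count as residual resistant PrP, even at their original positions.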